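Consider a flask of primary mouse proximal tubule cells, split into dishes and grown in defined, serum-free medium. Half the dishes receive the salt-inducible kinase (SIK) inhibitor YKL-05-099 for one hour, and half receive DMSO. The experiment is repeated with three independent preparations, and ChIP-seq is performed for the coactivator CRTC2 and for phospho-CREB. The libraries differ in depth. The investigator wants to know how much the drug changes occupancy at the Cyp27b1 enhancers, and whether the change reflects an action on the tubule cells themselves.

A quick comparison of raw peak heights would mistake deeper sequencing for stronger binding, so the counts must be normalized before they are interpreted.

In a living mouse, there would be a further difficulty. YKL-05-099 can raise circulating parathyroid hormone (PTH), which drives CREB phosphorylation through protein kinase A and can add a hormone-sized response to the direct effect. That rise is not seen consistently across laboratories, so animal work needs its own serum time course and a comparison with an unrelated inhibitor.

These cells, however, are growing alone in defined medium. There is no parathyroid tissue for the drug to stimulate, and the ordinary comparison with vehicle answers the question.

1. Define the enhancer intervals once, and use the same boundaries for every sample.
2. Check enrichment against input for each antibody, to confirm that the immunoprecipitations worked.
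3. Count the reads in each interval. Divide by the library's mapped reads in millions and by the interval length in kilobases to obtain a normalized density.
4. Within each preparation, calculate fold change = drug density / DMSO density, separately for each factor and enhancer.
5. Inspect the raw counts behind each ratio. Where the DMSO signal is near background, a few reads can swing the result, so report both densities and treat the ratio as uncertain.
6. Summarize the three preparations on a log2 scale, showing the individual values with their mean.

SIK inhibition frees CRTC2 to enter the nucleus, so the expected pattern is more CRTC2 with little change in phospho-CREB. A reproducible difference can be reported as an action of the compound on the cultured cells, at this concentration and time. The usual caution about kinase inhibitor selectivity still applies, but neither PTH measurements nor a receptor blockade group is needed.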